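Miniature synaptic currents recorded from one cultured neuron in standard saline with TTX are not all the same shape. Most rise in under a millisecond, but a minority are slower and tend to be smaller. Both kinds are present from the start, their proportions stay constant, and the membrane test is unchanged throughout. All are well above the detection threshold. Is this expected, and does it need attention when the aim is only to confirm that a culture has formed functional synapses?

Yes, this is expected, and it needs no attention for your purpose. A stable mixture of shapes with an unchanged membrane test is what a healthy neuron normally gives.

There are two usual reasons for it:

1. Synapses lie at different distances from the pipette. Currents from distant dendrites are filtered on their way to the soma, so they arrive slower and smaller than those from nearby synapses. This fits your description well.

2. With TTX alone, both glutamatergic and GABAergic minis can be present. AMPA receptor events typically decay within a few milliseconds, whereas GABA-A events last tens of milliseconds, with a size and direction that depend on your internal chloride and holding potential.

Either way, the events reflect transmitter being released onto working postsynaptic receptors, which is what you set out to show. There is no need to sort them or exclude the slow ones.

Record two or three minutes from each of a handful of cells across a couple of coverslips, keep a representative trace, and note the frequency, median amplitude and culture age as a reference for later preps. If you ever need to identify the events, 10 µM NBQX will remove the AMPA ones and 10 µM gabazine the GABA-A ones. Otherwise, go ahead and use the culture.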